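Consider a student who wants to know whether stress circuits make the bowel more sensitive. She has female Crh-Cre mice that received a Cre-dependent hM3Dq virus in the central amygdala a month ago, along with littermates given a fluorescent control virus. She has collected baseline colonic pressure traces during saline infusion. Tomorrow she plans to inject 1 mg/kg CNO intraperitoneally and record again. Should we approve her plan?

Yes, we should. You may remember that females expressing hM3Dq across the whole Piezo2 lineage can suffer dyspnea or die after CNO, and that reducing the dose or giving it intrathecally has not solved this. Those experiments need expression restricted to colonic afferents. But look at where her receptor is. It sits in Crh neurons of the amygdala, so that widespread sensory activation cannot occur. Being female does not itself make a mouse intolerant of CNO. She should give the planned dose to both groups, monitor normally, compare changes from baseline and confirm the injection sites.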